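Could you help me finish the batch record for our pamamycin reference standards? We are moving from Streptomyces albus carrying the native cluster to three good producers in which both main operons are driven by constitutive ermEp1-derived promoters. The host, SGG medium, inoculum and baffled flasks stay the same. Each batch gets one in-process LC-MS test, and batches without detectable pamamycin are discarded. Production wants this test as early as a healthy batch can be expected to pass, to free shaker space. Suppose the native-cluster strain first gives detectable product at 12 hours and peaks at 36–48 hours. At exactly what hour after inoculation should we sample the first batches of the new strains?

We are going to discard batches on a blank trace, so we should ask what, besides a failed culture, could give one. The 12-hour figure marks when the native strain just crosses the detection limit. It has no margin built in, and it belongs to a strain whose regulation we have now replaced.

Could a healthy new strain simply start later? Constitutive promoters tempt us to expect earlier product, but transcription is only one requirement. Pamamycin also needs biomass and a supply of succinyl-, malonyl- and methylmalonyl-CoA, and these promoters do not guarantee either. Expressing two large operons from the outset could slow growth. Pamamycin is also toxic to its producer, and we may have uncoupled synthesis from the timing of self-resistance. None of this proves a delay, but being good producers tells us about eventual yield and does not exclude one.

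Other causes of a misleading blank look weaker. With the host, medium, inoculum and flasks unchanged, we have no new reason to suspect aeration or extraction from the broth. The balance of homologues might shift, but a good producer is unlikely to lose all the usual pamamycin ions. Timing remains the real uncertainty.

That makes 12 hours or earlier a poor place for an irreversible decision. Waiting until 36 to 48 hours would surrender most of the shaker time we hope to save, and we only need detectable product. At 24 hours we allow twice the native onset time, and a strain heading for a good titre should have started. That is still a judgement, so the first batches need protection against our being wrong.

Let's write 24 hours after inoculation for all three strains. Healthy batches will probably pass by then, though their onset is unmeasured and a later start remains a risk. For these first batches, the record should require confirming any negative at 48 hours before discarding it.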